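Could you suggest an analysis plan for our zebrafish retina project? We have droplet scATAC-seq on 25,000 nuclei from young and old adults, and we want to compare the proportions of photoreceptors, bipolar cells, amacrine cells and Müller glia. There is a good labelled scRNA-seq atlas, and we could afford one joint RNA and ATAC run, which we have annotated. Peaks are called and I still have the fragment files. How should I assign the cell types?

Most people would feed the peaks into a transfer that uses the joint run as a bridge. The weakness is that each nucleus samples very few of its open sites. Gene-level counts sacrifice distant enhancers but can classify better, probably because they contain fewer chance zeros.

I would therefore return to your fragment files and tally each zebrafish gene, including 2 kb upstream. Do this for both experiments with matching annotation and normalization.

The joint run remains your go-between. Train partial least squares on atlas expression, with each type coded +1 or −1. Score the joint nuclei from their RNA, rescale, and fit another such model predicting those continuous scores from their gene-level accessibility. Apply it to your 25,000 nuclei, rescale again, and take the best-scoring type.

I am extrapolating from limited human evidence, so verify this before comparing ages. Withhold part of the joint run, predict it once from genes and once from peaks, and compare error rates averaged equally over types. With one run, this says nothing about batch effects and may look optimistic.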